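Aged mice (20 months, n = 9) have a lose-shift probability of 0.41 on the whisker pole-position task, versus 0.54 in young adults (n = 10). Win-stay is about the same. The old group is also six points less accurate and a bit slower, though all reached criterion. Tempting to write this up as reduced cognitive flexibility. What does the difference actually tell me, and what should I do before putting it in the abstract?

So far it tells you that the old mice repeat a response more often after an error, which isn't enough to claim reduced flexibility. If pole position is random, shifting after errors earns nothing, and the young animals' 0.54 is close to the 0.5 expected from ignoring history.

My first suspect is more time spent disengaged, stuck on one response (runs of misses if this is go/no-go). Errors pile up in those stretches, lowering lose-shift and accuracy while changing win-stay much less, even if the mice shift normally when engaged. A steady response bias can do the same. Real perseveration is third. Check for correction trials too, since they change the expected baseline.

Plot each mouse's lose-shift against its absolute bias. Then shuffle responses among trials with the same pole position, within blocks of about 50 trials, and compare observed minus shuffled lose-shift between ages. Confirm with a logistic model containing stimulus, session bias, and previous rewarded and unrewarded choices over about seven lags.

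Flat positive error weights, or repetition rising over consecutive errors, suggest disengagement. Trimming and session biases can miss brief episodes, so label trials with a latent-state model (GLM-HMM), using one procedure for both groups, and compare time engaged and engaged lose-shift. Check against simulated mice without history effects, since removing repetitive runs can itself create shifting. Use mice as the unit, and test the age by outcome interaction before calling it specific to errors.

If the difference survives, write that "aged mice were more likely to repeat unrewarded choices", with the effect size and interval. If it vanishes, report the bias or engagement difference. A flexibility claim needs a reversal or rule switch.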